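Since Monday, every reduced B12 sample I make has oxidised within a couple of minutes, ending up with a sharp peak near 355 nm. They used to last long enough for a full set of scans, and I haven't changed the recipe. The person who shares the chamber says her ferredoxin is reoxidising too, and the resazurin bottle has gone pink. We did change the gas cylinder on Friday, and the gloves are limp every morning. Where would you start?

Start with a leak test on the chamber. The 355 nm peak is Co(III), and the ferredoxin and resazurin confirm that oxygen is getting into the shared atmosphere. Gloves that go limp overnight suggest it is losing gas.

Inflate the chamber until the gloves stand out, shut off the supply and watch for an hour. Brush soapy water over the gloves, cuffs, airlock seals and any fittings touched on Friday, or use a hydrogen sniffer. Fingertips and cuffs are the usual culprits. Replace a holed glove, patch torn vinyl and remake leaking connections.

While you wait, read the new cylinder's label and check that its valve is open and the regulator is delivering. A palladium catalyst needs hydrogen, usually supplied as about 5% in nitrogen, so plain nitrogen would stop oxygen removal. If the chamber holds pressure, the gas supply becomes the main suspect, and I'd swap in a known good cylinder.

Once that's fixed, regenerate the catalyst according to the manual, since the extra oxygen will have left it wet, and purge several times. Resume when oxygen is below a few ppm or dilute reduced methyl viologen stays blue in an open vial. Replace or degas your buffers, remake the reductant and give plasticware a couple of days inside, or stored oxygen will make the repair look like a failure.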